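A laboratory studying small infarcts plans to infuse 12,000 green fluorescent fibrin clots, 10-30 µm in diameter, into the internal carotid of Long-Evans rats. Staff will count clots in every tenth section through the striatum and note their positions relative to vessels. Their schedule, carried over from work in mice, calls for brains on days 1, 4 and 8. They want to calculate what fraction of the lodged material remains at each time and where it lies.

The detail that matters is that small fibrin clots are going into rats. Although such clots can last days in mice, they can be undetectable in rat vessels and parenchyma by 24 hours. The design follows from how a count arises.

First, write the expected clot count as C(t) = N × d × f × S(t). Here N is the number injected, d is the fraction that lodges, f is the fraction of lodged particles sampled, and S(t) is the fraction remaining. If S is already near zero on day 1, all three planned groups will be empty. A failed injection, with d near zero, looks identical.

Second, mix in M red polystyrene beads, keeping M low because beads also block vessels and cause leakage. They do not degrade, so their count in the same sections is B(t) = M × k × d × f, where k allows for a consistent difference in lodging and detection. Exclude rats with few or no beads.

Third, divide to cancel delivery and sampling. This gives R(t) = C(t)/B(t) = N × S(t)/(M × k).

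Fourth, collect one group immediately after injection, when S is 1. This also confirms that clots arrive and that their label survives processing. With the same mixture in all rats, S(t) = R(t)/R(0). Fragmentation can inflate this estimate.

Fifth, find when S is large enough to measure. Evidence for rapid loss is thin, and clot preparation may matter, so pilot 0, 1, 3, 6 and 24 hours as a starting schedule. Score positions in the main experiment while clots are plentiful. This choice matters most, because no ratio can locate clots that are gone.

Finally, beads without fibrin support clearance if the immediate group was positive, but they do not reveal its route. Report the tissue searched and leave fibrin location proportions undefined. Use days 4 and 8 to follow bead extravasation alone.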